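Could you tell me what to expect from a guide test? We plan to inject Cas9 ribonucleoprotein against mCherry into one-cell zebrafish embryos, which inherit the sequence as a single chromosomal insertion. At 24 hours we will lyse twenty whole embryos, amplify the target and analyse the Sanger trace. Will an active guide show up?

It should. A foreign target does raise the question of whether your sample mixes copies that can respond with copies that cannot, since averaging them disguises a strong effect as a weak one. Likewise, when a demonstration is hidden, a minority of adults copy even its failed choices, for unknown reasons, and the group average resembles general forgetfulness.

With injected plasmid, cytoplasmic copies probably escape editing and mask indels, which calls for sucrose-purified nuclei and about twice the ribonucleoprotein. Your mCherry is in a chromosome, however, so there is no cytoplasmic pool. Use whole-embryo lysate and an ordinary genomic dose, about 1.5 fmol, and expect an active guide to give mixed peaks starting near the cut.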